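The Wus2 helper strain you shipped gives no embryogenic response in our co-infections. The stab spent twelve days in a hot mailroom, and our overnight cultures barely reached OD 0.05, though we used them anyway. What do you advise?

Ask for a fresh stab and don't use those cultures again. The heat most likely killed most of the cells, and at OD 0.05 you probably added almost no live helper, so these co-infections say nothing yet about Wus2 in your material. A healthy Agrobacterium culture usually reaches around OD 1 in a day or two. Have the replacement sent by express courier early in the week to a named person, ideally with plasmid DNA as a backup.

Meanwhile, try a rescue. Streak generously from deep in the stab onto YEP with and without antibiotics, and incubate at 28°C for three to five days. Check the antibiotics against the strain sheet, and add thymidine at 50 mg/L if it is a thymidine auxotroph, since a missing supplement would also explain the poor growth. Nothing on either plate means the stab is dead. Growth only without antibiotics suggests plasmid loss, wrong selection or a contaminant.

If you get colonies under selection, restreak three or four and test them by PCR for Wus2 and a vir gene on each virulence plasmid. Heat can cure Agrobacterium of its virulence plasmid, so antibiotic resistance alone isn't enough. Freeze good clones at minus 80°C in 20% glycerol straight away. If only Wus2 is present, you can recover the binary through E. coli, verify it and electroporate it into a fresh stock of the same host.

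For the next infection, suspend freshly grown cells of each strain separately in infection medium with 100 to 200 µM acetosyringone, and match them at your usual OD, typically 0.5 to 0.7. Start with one part helper to nine parts of your construct strain, and include each strain alone as a control. In cereal immature embryos, expect somatic embryos within one to two weeks. If a verified helper still does nothing on its own, check explant stage and your transient reporter expression before committing to a large run.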